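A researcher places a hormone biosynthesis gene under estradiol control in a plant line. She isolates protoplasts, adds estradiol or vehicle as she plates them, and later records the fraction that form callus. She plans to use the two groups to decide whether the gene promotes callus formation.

**Why might her comparison miss a real benefit?**

The uninduced construct may leak enough to promote callus already. Further expression can then add nothing or overshoot.

**Which comparison should come first?**

She should compare the line with identically treated wild type at each dose, including zero. A gain without inducer suggests leakage, which she can check with transcript measurements and a second line.

**When should she induce?**

She should try both plating and just before the first divisions. The later time can work better, though evidence is limited.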